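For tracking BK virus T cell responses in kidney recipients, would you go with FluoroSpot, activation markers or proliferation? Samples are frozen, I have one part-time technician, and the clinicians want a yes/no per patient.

I'd go with IFN-γ FluoroSpot, adding IL-2 if affordable. It works well on frozen cells, batches easily and is the simplest of the three to score.

Use precoated plates and rest thawed PBMC overnight. Plate 250,000 cells per well in triplicate with large T and VP1 peptide pools at 1 µg/mL per peptide for 20 to 24 hours, alongside matched DMSO and anti-CD3 controls. That takes about 3 million cells, so thaw at least 5 million. Include a reference donor in every run.

These are reasonable starting rules to validate locally:

- Report yes if either pool reaches twice background and at least 25 spots per million above it.

- Report no if neither does and the controls pass.

- Report indeterminate if the positive control fails, background is high or viability is below 70%.

Agree on that third category with the clinicians now, because lymphopenia after depleting induction can masquerade as a negative. There is no established protective cutoff, so results should be read as trends alongside plasma BK load.

Activation markers are better if you need CD4 versus CD8 responses or phenotype, but take more analysis time. Proliferation can reveal weak responses, though a six-day culture fits poorly with part-time staffing. If you have no fluorescence reader, ordinary IFN-γ ELISpot will do the job.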